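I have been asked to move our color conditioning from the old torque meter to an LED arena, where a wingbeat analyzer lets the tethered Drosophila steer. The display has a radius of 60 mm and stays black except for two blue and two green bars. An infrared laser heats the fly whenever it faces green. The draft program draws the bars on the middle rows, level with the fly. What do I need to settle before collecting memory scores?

The rows have to change first. On black, bars at or below eye level can leave almost no memory, even when flies distinguish them and dodge the heat. What seems to matter is where the image falls on the retina, so new hardware gives me no reason to expect an exemption.

I will center the bars 20° above the eye's equator, making them 40° wide, 20° high and 90° apart. Height above the eye is radius × tan(elevation), so I need the rows from about 10.6 to 34.6 mm up.

I also need to level each head under a scaled eyepiece, holding the clamp as it sits in the arena. Frontal retinal elevation is roughly bar elevation minus upward pitch, so a head glued 20° nose-up would undo my change.

That angle comes from one strain in a different apparatus. I will therefore try −20° to +30° in 10° steps with separate flies, scoring (safe time − punished time)/total time with the laser off. After a Kruskal-Wallis comparison, I will confirm the best position in fresh flies.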